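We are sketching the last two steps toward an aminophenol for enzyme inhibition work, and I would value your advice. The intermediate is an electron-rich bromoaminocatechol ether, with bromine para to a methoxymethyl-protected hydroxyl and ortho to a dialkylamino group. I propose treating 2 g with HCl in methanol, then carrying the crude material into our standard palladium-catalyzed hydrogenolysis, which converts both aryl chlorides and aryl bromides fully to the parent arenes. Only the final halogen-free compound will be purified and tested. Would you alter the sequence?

Methanolic HCl is the standard way to remove a methoxymethyl group, and on this substrate it has a real flaw. It replaces some bromine with hydrogen and some with chlorine. Anyone who needs the bromophenol itself should therefore use HBr, generated from acetyl bromide in methanol.

Your next step makes that unnecessary. The hydrogenolysis turns both the bromide and the chloride into your target, and the portion that has already lost its halogen is the target. All three components end up as one compound, however the mixture arose.

Stir the intermediate with HCl in methanol until the protecting group is gone. Evaporate, carry out your normal basic workup and put the entire crude product into the hydrogenolysis. Extra aromatic signals in the crude NMR spectrum are to be expected, and separating those components would only discard useful material. Run the reduction to completion as you normally do, purify the final aminophenol and calculate the yield over both steps. Keep the sequence as you have written it.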